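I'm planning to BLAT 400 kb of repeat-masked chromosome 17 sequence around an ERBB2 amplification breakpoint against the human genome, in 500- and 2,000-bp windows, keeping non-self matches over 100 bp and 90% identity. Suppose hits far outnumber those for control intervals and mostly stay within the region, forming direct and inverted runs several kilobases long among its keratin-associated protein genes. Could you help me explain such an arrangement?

The first alternative I would consider is a local excess of Alu or other high-copy repeats, since young copies can pass your length and identity thresholds. However, you have masked the query, and any escaped Alus would give roughly 300-bp matches scattered across the genome. They would not produce mostly local, ordered runs several kilobases long.

The keratin-associated protein genes could also match one another simply through their similar, repetitive coding sequences. That probably contributes some hits, but those coding regions are generally under a kilobase. Runs of several kilobases must include flanking DNA, implying that whole segments were copied. Merging adjacent hits and counting reciprocal matches once will show how many distinct blocks there are.

Your arrangement is best explained as a cluster of local segmental duplications associated with expansion of this gene family. Unequal crossing over between neighbouring copies produces direct repeats, each of which provides more sequence for later misalignment. Inverted copies can arise through replication template switching or inversion of an already duplicated segment. Identity above 90% suggests relatively recent duplication, continued gene conversion between older copies, or both.

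This structure could also help explain the breakpoint. Direct repeats favour deletions and duplications, while inverted repeats can promote inversions or fold back after a break, initiating breakage-fusion-bridge cycles that could amplify ERBB2. That link remains a hypothesis from reference sequence alone. A self dot plot overlaid with tumour copy-number boundaries and any fold-back junctions would be the useful next step.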